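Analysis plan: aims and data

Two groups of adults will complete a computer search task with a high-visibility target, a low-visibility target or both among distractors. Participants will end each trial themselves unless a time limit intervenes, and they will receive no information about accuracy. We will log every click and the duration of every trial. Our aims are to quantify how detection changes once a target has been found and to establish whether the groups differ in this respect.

Conventional instructions promise at least one target, which prolongs search until the first detection. This raises the single-target baseline with little effect on dual-target accuracy, inflating estimated subsequent search misses. Both groups will therefore read, "Any display may hold no targets, one target or two." No study material will promise otherwise, responses without clicks will be accepted, and some empty displays will be added.

Every dual-target display will have two single-target counterparts, formed by substituting a distractor and assigned to other blocks. The outcome per participant will be the product of the two single-target hit rates minus the proportion of dual-target trials with both found.

Because evidence on wording is sparse, a pilot will compare total durations of single-target misses and hits, with timeouts set to the limit. Much longer misses, mostly ending in timeouts, will trigger revision of the instructions and interface.

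We will reproduce the instructions and tabulate single-target and dual-target accuracy by group. A difference confined to the baseline will not be interpreted as poorer second-target detection.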